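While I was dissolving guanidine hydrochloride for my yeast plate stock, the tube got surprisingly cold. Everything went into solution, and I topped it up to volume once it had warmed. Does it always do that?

Yes, it does. Guanidine hydrochloride absorbs heat as it dissolves, because breaking up the crystal takes more energy than hydrating the ions gives back. At stock concentrations of several molar, that is enough to make the tube very cold, and it does the compound no harm.

Letting it warm before topping up was the right way to get an accurate volume, so your stock is fine to use. Next time, standing the tube in lukewarm water will speed things up.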